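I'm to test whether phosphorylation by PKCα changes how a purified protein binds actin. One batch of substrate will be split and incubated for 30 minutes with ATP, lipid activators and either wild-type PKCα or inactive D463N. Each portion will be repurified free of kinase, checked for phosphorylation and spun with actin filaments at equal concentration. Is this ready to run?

Variation between substrate preparations would be the usual worry, but both portions come from one batch.

What makes me pause is relying on one mutant to subtract one activity. Mutations often take other functions with them, inflating the importance of the targeted one. D463N binds ATP over 1,000-fold more weakly than wild type, and in cells it can miss effects that equally inactive D463H retains. Labs disagree on this, so for a cellular rescue I'd check both alleles and their ATP affinities.

To fool me here, though, PKCα would need an opportunity to act by some other means, such as holding the substrate against actin. It is removed before actin is added. What it leaves behind is phosphate on the substrate, and that is exactly what I'm asking about. I'll keep D463N as the control, run the assay as written, and compare the fractions of substrate that pellet.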